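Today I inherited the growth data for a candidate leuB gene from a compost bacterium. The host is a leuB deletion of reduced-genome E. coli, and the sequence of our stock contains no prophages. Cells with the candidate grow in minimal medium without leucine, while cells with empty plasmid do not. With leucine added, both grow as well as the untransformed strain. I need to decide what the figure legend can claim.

Curves like these arise when a plasmid supplies an enzyme the host lacks, so that growth no longer depends on the supplement. They can be imitated when an empty vector damages the cells and an insert happens to relieve the damage. That is the concern with pBAD30 in GR536, where the intact vector promotes lysis by resident ϕ80 and makes other constructs look good by comparison.

That route needs a prophage, and our stock has none. Nor is there any sign of another burden from the vector, since the control keeps pace with untransformed cells once leucine is supplied. Its failure without leucine is simply what a leuB deletion should do. I have no reason to order plaque assays or build a replacement control.

I will plot candidate and empty vector in both media, show the variation among independent cultures, and compare growth in the ordinary way. The legend will say that the candidate complements the leucine requirement of the leuB mutant.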